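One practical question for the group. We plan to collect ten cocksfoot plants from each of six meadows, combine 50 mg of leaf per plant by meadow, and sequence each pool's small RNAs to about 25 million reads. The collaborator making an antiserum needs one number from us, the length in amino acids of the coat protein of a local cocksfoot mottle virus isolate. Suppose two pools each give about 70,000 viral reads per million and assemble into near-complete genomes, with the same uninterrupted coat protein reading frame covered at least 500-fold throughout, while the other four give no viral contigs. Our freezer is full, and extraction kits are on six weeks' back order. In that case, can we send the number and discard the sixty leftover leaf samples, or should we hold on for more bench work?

The number depends only on where the coat protein reading frame starts and stops, so the leaves are worth keeping only if further bench work could plausibly move either position.

Pooling comes first. Each positive pool may contain several infected plants, so its assembly is a consensus and could blend variants. That would matter for reporting one isolate's exact genome, but substitutions generally leave protein length unchanged, and two meadows independently give the same frame. A rare variant of another length would not invalidate the dominant one. The four pools without contigs have no bearing on the length in the other two.

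During extraction and sequencing, material could pass between samples. However, 70,000 reads per million is about 1.75 million viral reads in each positive pool. Trace carryover or index hopping would be expected to produce a weak copy of a strong sample, which does not fit two equally strong pools and four without contigs. Near-complete genomes at this abundance also point to real infection rather than a stray fragment.

The reads are only about 21 to 24 nucleotides long, so assembly could leave gaps or false joins. This virus has a compact genome of roughly 4 kb, though, and coverage never falls below 500-fold across the frame. A chance error creating the same false start, stop or indel in both assemblies is very unlikely. Missing genome ends do not affect a fully covered coding sequence, and RT-PCR with Sanger sequencing would merely reread it.

The RNA is finally translated. The virus does use ribosomal frameshifting, but for its replication polyprotein, while the coat protein is made from its own frame on a subgenomic RNA. Any later trimming of the protein would not change its encoded length, and another RNA extraction would not reveal it anyway. The collaborator has asked for a number, with no need stated for infectious material or a clone.

Nothing here justifies six weeks of waiting, and confidence in the result is high. Send the number as the coat protein length deduced from the sequence, and discard the sixty leaf samples.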